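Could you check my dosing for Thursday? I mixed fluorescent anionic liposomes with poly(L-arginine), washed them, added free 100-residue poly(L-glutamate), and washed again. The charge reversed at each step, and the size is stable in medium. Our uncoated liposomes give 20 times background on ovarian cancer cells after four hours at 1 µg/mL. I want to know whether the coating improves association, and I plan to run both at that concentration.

Cell-associated fluorescence depends on how a polymer is attached as well as which polymer it is. Poly(L-glutamate) can suppress binding when its chains are densely tethered by one end, probably because they form a hydrated brush. You added free chains to a poly(L-arginine) layer, where they adsorb in loops and flat segments. That concern therefore does not apply, and your equal-dose comparison is right.

1. Measure fluorescence per unit lipid for both preparations.
2. Dose replicate wells at 1 µg/mL for four hours, including untreated cells and cell-free wash controls.
3. Wash all wells identically, and read them at a gain that keeps the brightest on scale.
4. Subtract autofluorescence, correct for brightness, and divide the coated value by the uncoated value.
5. Repeat with independent preparations.

A ratio reliably above one means that the coating improves association, counting both surface binding and uptake. An increase of around tenfold is plausible, although that figure rests on one cell line and yours may differ. Your usual amount of lipid should be enough.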